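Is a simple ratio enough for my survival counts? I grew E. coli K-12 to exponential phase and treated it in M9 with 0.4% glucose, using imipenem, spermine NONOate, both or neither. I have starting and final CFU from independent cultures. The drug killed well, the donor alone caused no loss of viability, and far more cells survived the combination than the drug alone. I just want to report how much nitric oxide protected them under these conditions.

Best answer: Counts like these arise when NO inhibits respiration and, apparently, lowers the proton motive force needed for killing. Rich broth can mask that effect by helping cells stay energized, so a negative result there needs retesting. Your cells were grown and treated in minimal glucose, so that concern does not apply.

Use the ordinary ratio. For each culture, calculate S = final CFU / initial CFU, then log10(S with both / S with imipenem alone). Report the mean and spread across cultures as protection in M9 glucose, giving the doses and exposure time.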